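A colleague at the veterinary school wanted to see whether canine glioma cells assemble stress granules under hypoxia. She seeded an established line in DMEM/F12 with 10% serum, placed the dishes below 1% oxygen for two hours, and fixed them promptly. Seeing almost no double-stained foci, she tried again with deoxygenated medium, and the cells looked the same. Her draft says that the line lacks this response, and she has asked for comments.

The conclusion is premature, because both attempts took place in roughly 0.5 mM sodium pyruvate. This standard component of DMEM/F12 can prevent hypoxic granules in human glioblastoma cells, and driving oxygen out of the medium does not remove it. The human evidence is sparse and may not carry over to dogs, so she should test the possibility directly.

I suggest three sets of dishes. One stays in growth medium. The second is rinsed into high-glucose DMEM with glutamine, 10% serum and no pyruvate, about an hour before exposure. The third receives that same DMEM supplemented with 1 mM pyruvate. Each needs a normoxic partner. She should halve the volumes just before gassing, repeat the two-hour exposure with a reflush midway, and fix without delay. She can then score double-stained cytoplasmic foci in at least 100 cells per condition, in triplicate.

If hypoxic granules appear only in the second set, pyruvate was masking the response. If all remain negative, she can report that none were detected at this exposure, with or without added pyruvate.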